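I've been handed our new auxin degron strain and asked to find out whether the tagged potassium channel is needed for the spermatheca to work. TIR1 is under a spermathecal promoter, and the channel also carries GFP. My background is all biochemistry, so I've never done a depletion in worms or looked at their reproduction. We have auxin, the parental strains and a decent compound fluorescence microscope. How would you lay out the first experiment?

I'd put L4 larvae on auxin overnight, then check whether the GFP has gone, whether eggs get stuck and whether the worms produce fewer offspring. Starting at late L4 spares most spermathecal development but precedes the first ovulation.

Use the degron strain and both parents, each with auxin or vehicle. The TIR1 parent controls for auxin effects, while comparing the untreated strains reveals tag effects or leaky degradation.

- Pour NGM plates with 1 mM auxin (IAA), adding a 400 mM ethanol stock once the agar cools to about 55°C. Controls get 0.25% ethanol. Seed with concentrated OP50 and keep them dark.
- Pick about 35 L4s per condition and keep them at 20°C. Look for a pale crescent halfway along the body, and ask a worm colleague to check your first few.
- Put ten of these on individual plates and transfer daily for three days. Count eggs after each transfer and larvae two days later.
- Image the rest after 24 hours, blind to condition, on 2% agarose pads in 5 mM levamisole. Compare GFP at identical exposures, using the TIR1 parent as background because the gut autofluoresces.

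Each worm has two spermathecae, between the largest oocytes and the uterus. An oocyte enters about every 20 minutes, is fertilized and leaves within several minutes, so most normally contain no egg. Score the fraction occupied, and note misshapen eggs. Increased occupancy suggests an exit defect, whereas backed-up oocytes and an empty uterus suggest failed entry. A defect specific to the treated degron strain, repeated on three days, is good evidence that the channel is needed.

Look at untreated adults first to learn the anatomy and confirm you can see the GFP. If it survives treatment, try 4 mM auxin or start earlier, and check that the degron faces the cytosol, where TIR1 can reach it. If it disappears but the worms seem normal, film early ovulations before ruling the channel out. Worms with normal counts can still fail to expel eggs when held still, possibly because crawling helps a weak spermatheca empty. Immobilize five to ten young adults on 5% agarose pads with 0.05 µm polystyrene beads, and follow one egg in each until it exits or for 30 minutes. Identically mounted controls should almost always complete transit.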